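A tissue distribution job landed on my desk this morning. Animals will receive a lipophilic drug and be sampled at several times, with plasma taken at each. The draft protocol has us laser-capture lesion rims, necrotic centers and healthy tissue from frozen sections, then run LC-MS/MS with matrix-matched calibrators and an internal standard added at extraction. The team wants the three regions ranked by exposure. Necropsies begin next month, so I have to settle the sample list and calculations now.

The sample list is missing its most important item, which is tissue for ordinary homogenates. Microdissection can under-measure a drug severalfold more in one tissue than another, enough to invert a ranking. Calibrators and internal standard never go through sectioning or dissection, and they can't show whether bound drug was released. Close agreement among animals wouldn't expose this either.

First, at every necropsy I'll split each tissue that can be dissected by hand between the two preparations, trimming healthy tissue off the lesions.

Second, I'll check stability in each matrix under our actual handling and keep room-temperature work brief.

Third, I'll compute relative recovery, f = microdissected concentration / homogenate concentration, per animal, then take each tissue's geometric mean and confidence interval. Evidence on the size of these losses is thin, so I need our own factors.

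Fourth, because we have a time course, I'll fit both sample types together with dC/dt = k × (R × Cplasma − C). Here C is tissue concentration, k is the equilibration rate constant, and R is the tissue-to-plasma coefficient. Homogenates are predicted by C and captured samples by f × C.

Fifth, I'll divide captured values by their tissue's f. The lesion-to-healthy ratio becomes the raw ratio × f(healthy) / f(lesion), with uncertainty from both factors. If the methods agree, nothing needs scaling. Equal factors preserve the ratio, though absolute values may be low.

Sixth, necrotic centers will have no homogenate, so they'll borrow the lesion factor. I'll label that assumption and see whether other plausible values alter the ranking.

Finally, I'll plot both sample types by tissue and time, before and after correction, and mark what was scaled. A lingering systematic gap would suggest a constant factor is inadequate. Whole lesions aren't anatomically identical to rims, which I'll acknowledge. If we get no recovery evidence, I can report only that drug reaches these regions.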